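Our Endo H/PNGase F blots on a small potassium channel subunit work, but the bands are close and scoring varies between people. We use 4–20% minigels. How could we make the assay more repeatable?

Change the gel first, because a 4–20% gradient leaves little distance between small proteins differing by one 2 to 3 kDa glycan.

1. Use 15% Tris-glycine for a subunit of about 20 to 30 kDa, or 16% Tris-Tricine below that. Run at about 100 V until the nearest marker reaches the bottom third, and transfer to 0.2 µm PVDF.
2. Always load mock, Endo H and PNGase F samples side by side, with matched salt and detergent. The PNGase F lane defines the fully deglycosylated position. Endo H leaves one GlcNAc per site, so its product may run slightly higher and should still be scored as sensitive. Check whether your gel resolves this gap by digesting an ER-retained form to completion with each enzyme.
3. Fix the protein amount, enzyme amount and digestion time. Load the least that gives a clear signal, since heavy bands merge.
4. Replace scoring by eye with densitometry of unsaturated images, using one written rule for band boundaries and background. Report resistant signal as a fraction of the total in the Endo H lane, and decide beforehand how intermediate bands count.
5. Digest an aliquot of one reference lysate with every batch to reveal drift.

Have two people score the same few blots blind. If they disagree on the same image, tighten the analysis rule. If they agree but repeats differ, look at digestion and running conditions.

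Should the bands still overlap, move to a longer gel with fluorescent detection. For stubbornly broad bands, try phosphatase treatment, since phosphorylation can blur small shifts.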